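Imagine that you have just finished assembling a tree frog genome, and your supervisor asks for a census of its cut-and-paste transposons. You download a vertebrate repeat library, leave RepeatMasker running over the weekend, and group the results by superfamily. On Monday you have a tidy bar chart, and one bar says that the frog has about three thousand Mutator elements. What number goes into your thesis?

Possibly none of those three thousand belongs in that bar. The software found DNA resembling some library sequences and copied their labels. Raise the score cutoff, and you get stronger matches to the same questionable labels.

So fetch those sequences and translate both strands in every frame. Line them up against well-established Mutator transposases. Can you find the two aspartates and the glutamate, with the conserved stretches around them? Count families where you can, plus relatives sharing their termini and target site duplications. If nothing qualifies, write "none confirmed". That leaves room for ancient elements too eroded to recognise.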